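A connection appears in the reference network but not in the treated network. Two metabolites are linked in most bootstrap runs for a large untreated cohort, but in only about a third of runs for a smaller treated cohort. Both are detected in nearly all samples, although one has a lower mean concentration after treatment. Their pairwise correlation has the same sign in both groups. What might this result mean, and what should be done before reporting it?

My best bet is that the smaller cohort has too little power to recover the edge consistently. Selection in a third of runs doesn't establish absence, and the matching correlation sign is compatible with a shared relationship. I'd check the following, in order.

1. Subsample the untreated cohort to the treated size a few hundred times and repeat the analysis. If support often falls to a third, sample size could explain the result, but an edge truly unique to the untreated cohort would fade too. So if you're ranking untreated-only edges across a causal network, use the difference in full-size bootstrap frequencies, since downsampling usually loses more signal than it removes bias. Weak shared edges can still rank highly.
2. Plot the two metabolites by group and batch, and check their variances and QC precision. A lower mean alone doesn't weaken correlation, but a narrower range or noisier measurement near the quantification limit does.
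3. If the network uses partial correlations, inspect neighboring edges. A correlated third metabolite may be taking over the connection in some runs.
4. Estimate the between-group difference in edge strength, with a bootstrap confidence interval or permutation test. Adjust for batch and relevant covariates, and account for multiple testing if you found this edge by scanning the network.

If a difference survives, report a weaker association in the treated cohort, which could reflect altered pathway activity and merits replication. Otherwise, give both estimates, intervals and sample sizes, and say that the edge was recovered less consistently in the smaller cohort, without clear evidence of a treatment difference.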